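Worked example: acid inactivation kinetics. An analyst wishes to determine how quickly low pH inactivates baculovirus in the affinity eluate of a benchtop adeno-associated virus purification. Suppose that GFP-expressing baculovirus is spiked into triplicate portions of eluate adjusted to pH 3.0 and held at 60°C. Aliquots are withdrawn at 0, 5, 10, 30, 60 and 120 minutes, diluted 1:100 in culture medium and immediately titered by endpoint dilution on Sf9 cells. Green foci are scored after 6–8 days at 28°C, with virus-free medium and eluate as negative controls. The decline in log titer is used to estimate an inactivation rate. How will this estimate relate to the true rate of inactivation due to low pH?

A low-pH hold measures acid inactivation only if the virus would otherwise remain stable at the holding temperature. That is reasonable for a short hold at room temperature, and a robust, nonenveloped capsid such as that of adeno-associated virus can also tolerate considerable heat. Budded baculovirus lacks that tolerance. It depends on a lipid envelope and the fusion protein GP64, and at 60°C it loses infectivity within minutes to tens of minutes even at its normal pH.

The measured decline therefore includes acid damage, heat damage and any interaction between them. Heat could be ignored only if it contributed a small fraction of the loss, whereas here it could plausibly remove several logs during the sampling period by itself. Warming will probably accelerate the acid damage too. The virus-free controls cannot separate these effects because they contain no infectivity to lose.

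The sampling schedule raises a second difficulty. At pH 3.0 and 60°C, the titer may reach the detection limit by five minutes, particularly after a 1:100 dilution, and even the nominal zero sample may have lost activity. Fitting later blank samples as though they were measured titers would flatten the slope artificially.

The experiment thus measures combined acid and heat inactivation, and a properly resolved slope will overestimate the rate due to low pH alone, probably substantially. If the decline is too fast to resolve, it gives only a lower bound on the combined rate. The analyst should repeat the pH 3.0 hold at the actual process temperature, alongside spiked, neutralized eluate at the same temperature, which also supplies the starting titer. Samples should be taken within the first minutes, with neutralization confirmed and only quantifiable titers fitted. The difference between those slopes estimates the acid rate. If 60°C is itself of interest, it needs its own spiked neutral control.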